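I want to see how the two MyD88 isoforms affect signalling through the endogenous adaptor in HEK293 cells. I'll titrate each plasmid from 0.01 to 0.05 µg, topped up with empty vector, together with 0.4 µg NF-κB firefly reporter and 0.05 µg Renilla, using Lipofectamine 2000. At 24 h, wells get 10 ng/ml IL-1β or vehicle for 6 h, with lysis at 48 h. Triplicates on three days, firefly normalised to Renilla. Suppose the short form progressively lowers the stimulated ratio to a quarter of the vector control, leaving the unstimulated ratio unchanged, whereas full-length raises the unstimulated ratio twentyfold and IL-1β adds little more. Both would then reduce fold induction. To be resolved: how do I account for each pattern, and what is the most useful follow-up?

Fold induction hides opposite effects, so compare stimulated and unstimulated ratios separately. The short form retains the TIR domain but lacks the intermediate domain needed to recruit IRAK4, so it competes unproductively with endogenous MyD88. Excess full-length protein assembles without ligand, leaving IL-1β little to add. The 18 hours between treatment and lysis let induced luciferase decay, understating IL-1β's contribution, but vector wells share that delay, and it cannot explain either dose-dependent inhibition or a twentyfold basal rise.

The short form is dominant-negative, and full-length activates constitutively. Follow up by titrating full-length lower, stimulating at 42–48 h, to see whether inducibility returns as basal activity falls.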